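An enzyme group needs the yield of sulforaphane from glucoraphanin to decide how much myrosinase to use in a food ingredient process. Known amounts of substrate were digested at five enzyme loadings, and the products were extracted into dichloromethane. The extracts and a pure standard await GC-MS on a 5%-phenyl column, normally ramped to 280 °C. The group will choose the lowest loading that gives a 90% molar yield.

Yield is moles of sulforaphane formed divided by moles of substrate, but the detector counts only sulforaphane that survives analysis. For approximately first-order breakdown, the surviving fraction is S = exp(−Σ kt), summed over the heated zones, where t is residence time and k rises steeply with temperature. Apparent yield thus equals true yield × S(sample)/S(standard). Those fractions need not match, so both should approach one.

In the inlet and transfer line, t is tiny. An inlet at 225 °C split 20:1 loses under 1%, and a 290 °C line loses nothing detectable. In the column, t is minutes, so k must be reduced: pause the ramp at 150 °C until sulforaphane is out.

The breakdown product, 3-butenyl isothiocyanate, outruns its parent. When formed along the column, it arrives as a broad hump before sulforaphane, far from its usual sharp peak. Examine the standard's complete m/z 113 trace, since the extent of column loss is poorly established. With the hump absent, require product area to be below 1% of the combined product and parent areas. Then calibrate against an internal standard, allow for extraction recovery and calculate each loading's yield.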